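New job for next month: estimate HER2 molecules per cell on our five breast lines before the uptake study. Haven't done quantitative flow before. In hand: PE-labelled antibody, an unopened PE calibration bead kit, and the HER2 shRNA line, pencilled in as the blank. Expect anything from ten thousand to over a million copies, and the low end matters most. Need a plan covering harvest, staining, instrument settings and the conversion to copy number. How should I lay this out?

Stain at saturation and read cells and beads at identical settings, but change the blank. Knockdown leaves residual HER2, which could rival your lowest line. Use each line's own cells, preblocked with a 50 to 100-fold excess of the same antibody unlabelled, and keep the shRNA line as a specificity check.

- Harvest at 70 to 80% confluence with EDTA or brief Accutase, since trypsin can cleave HER2.
- Titrate on the highest expresser, from roughly 0.3 to 30 µg/mL, and choose a concentration on the plateau.
- Stain 100,000 cells in 100 µL PBS with 1% BSA for 45 to 60 minutes on ice, in the dark. Wash twice, add a viability dye and run unfixed.
- Set the PE voltage so the brightest line stays within the linear range while the dimmest bead remains resolved. Collect 10,000 live singlets, and run beads every session.
- Fit log fluorescence against log PE molecules per bead, using the lot's values. Convert stained and blocked samples separately, then subtract.

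Divide by the PE-to-antibody ratio, ideally 1:1 (ask the supplier), and report antibodies bound per cell from three independent days. Receptor numbers may be up to twice that because IgG is bivalent. Your highest lines will probably exceed the top bead, so flag those values as extrapolated.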